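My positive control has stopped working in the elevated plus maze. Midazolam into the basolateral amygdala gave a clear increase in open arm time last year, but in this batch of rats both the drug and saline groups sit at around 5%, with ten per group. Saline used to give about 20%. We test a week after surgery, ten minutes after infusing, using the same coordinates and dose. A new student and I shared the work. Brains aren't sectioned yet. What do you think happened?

My best bet is that this batch was too stressed for your usual dose to show an effect. Saline falling from 20% to 5% is the clue, because bad drug or missed placements alone would not lower the controls.

1. Handling or infusion technique changed. Less habituation or firmer restraint just before testing can flatten open arm time. Split the data by who handled and infused each rat, and watch each other work. Handle for five minutes daily for five days, including mock infusions, and infuse with the rat moving freely.

2. The room or animals changed. Compare lighting, noise, housing, supplier and testing time with last year. Measure the light on the open arms and restore the old level, or try 10 to 30 lux.

3. Recovery was poorer. Check weights, wounds and closed arm entries by surgeon. Low entries suggest illness or freezing, while normal entries point to open arm avoidance. Allow 10 to 14 days if weights lag.

Section the brains now, looking for damage and infection as well as placement, since misses could be a second problem.

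Before more surgery, run a few handled, unoperated rats. If they also score 5%, look to the room or batch, whereas 20% implicates surgery or infusion. Once saline is back near 20%, repeat with fresh midazolam in maze-naive rats, because one previous exposure largely abolishes the benzodiazepine effect.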